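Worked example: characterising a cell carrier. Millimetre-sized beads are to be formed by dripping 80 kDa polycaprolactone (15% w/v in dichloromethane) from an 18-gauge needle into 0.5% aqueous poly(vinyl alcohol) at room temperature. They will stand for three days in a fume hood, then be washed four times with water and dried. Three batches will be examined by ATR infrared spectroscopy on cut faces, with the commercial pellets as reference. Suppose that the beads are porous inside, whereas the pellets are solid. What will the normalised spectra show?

If these spectra misled you, the likeliest step would be contact with the ATR crystal, since a porous face presents less polymer than a solid pellet. That mainly weakens all bands together, which normalisation corrects. Polycaprolactone is also soft enough to flatten under the clamp, so any remaining distortion should be small.

Residual processing material is the other possibility. Poly(vinyl alcohol) can survive washing, but it sits mainly on the outer surface and would need to reach roughly a few percent of the cut face to show clearly. Dichloromethane should be largely gone after three days and drying, given the porous beads and rubbery polymer.

You should therefore see essentially the same normalised spectrum for all three batches and the pellets: the ester carbonyl near 1720 cm⁻¹, CH₂ stretches near 2945 and 2865 cm⁻¹, and backbone and ester bands near 1293, 1240 and 1165 cm⁻¹. The beads may give slightly noisier traces, with small band-ratio differences from crystallinity, but pores add no bands. The match would support unchanged bulk chemistry, without excluding a thin poly(vinyl alcohol) film on the outside.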